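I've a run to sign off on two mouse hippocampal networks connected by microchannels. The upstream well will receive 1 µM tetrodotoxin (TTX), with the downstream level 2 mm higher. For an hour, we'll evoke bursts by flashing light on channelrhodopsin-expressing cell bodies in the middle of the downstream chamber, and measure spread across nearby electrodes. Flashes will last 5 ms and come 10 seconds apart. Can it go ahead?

Heating comes to mind first, but such brief, widely spaced flashes make it negligible. Then there's the pairing of a spike blocker with an evoked response. A silencer can spoil a test if the stimulus has to pass through somewhere the drug might reach. That is probably why upstream TTX wipes out most responses to stimulation inside microchannels, and why that experiment calls for the synaptic blockers CPP and CNQX, 50 µM each.

Tracing my own signal, though, I find no step that needs the channel axons. Light excites downstream neurons directly, and they recruit their neighbours within the same chamber. That chamber keeps firing normally for hours with these fluid levels. The channel axons only bring the input we want removed.

I'll sign it off as written, with TTX upstream.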